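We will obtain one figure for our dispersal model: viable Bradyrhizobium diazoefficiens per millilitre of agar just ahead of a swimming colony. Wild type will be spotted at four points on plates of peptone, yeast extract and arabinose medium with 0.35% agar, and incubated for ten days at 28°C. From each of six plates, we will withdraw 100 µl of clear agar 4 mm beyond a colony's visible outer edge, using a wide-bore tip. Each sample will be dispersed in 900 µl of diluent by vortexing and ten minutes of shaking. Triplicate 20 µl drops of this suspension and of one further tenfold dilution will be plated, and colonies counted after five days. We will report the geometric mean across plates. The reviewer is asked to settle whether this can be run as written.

The handling looks sound. Agar at 0.35% is soft enough to pipette through a wide bore and to break up in nine volumes of diluent. Ten days is reasonable for this slow swimmer, and five days at 28°C should give small countable colonies, whose slow growth suits drop plating. Four colonies per plate could crowd one another, which matters because agar between them may receive cells from two fronts. Their diameters are not given, so that is only a possibility, and it is easily avoided.

The counting range needs closer attention. Drop plating ordinarily uses a long dilution series from a culture of roughly known density, so that some dilution is bound to be countable. Here there are two dilutions and the density is unknown. A drop of the first suspension holds 2 µl of agar, so one colony across three drops represents about 170 cells per millilitre. A drop of the second holds 0.2 µl, and taking a typical ceiling of 30 colonies per drop, counting becomes unreliable above about 150,000 per millilitre.

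Does clear agar guarantee a value within that window? It does not. Visible turbidity typically needs something like ten million cells per millilitre, so the visible edge marks an optical threshold, and swimmers can be plentiful beyond it. Agar holding a million per millilitre could look clear and still put 200 colonies in each of the most dilute drops. Conversely, a sharp chemotactic front could leave very few cells 4 mm out, and a single zero would break the geometric mean. Nothing stated tells us which applies, and either would only emerge fifteen days after inoculation. The original suspension has enough spare volume to cover both.

I would therefore approve it with a wider plating range: carry the series two more tenfold steps and spread 500 µl of the first suspension across ordinary plates, which covers roughly 20 to 15 million per millilitre. Also take each sample on a colony's outward side, away from its neighbours. I cannot predict the density, but I am fairly confident this version will give a usable figure or a meaningful upper bound.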